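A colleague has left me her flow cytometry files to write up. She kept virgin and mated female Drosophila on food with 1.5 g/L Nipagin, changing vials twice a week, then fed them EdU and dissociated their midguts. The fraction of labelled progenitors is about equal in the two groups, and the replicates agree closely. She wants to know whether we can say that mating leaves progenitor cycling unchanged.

I need to see the food first. Virgin vials can grow microbial slime, probably because no larvae churn them, and the resulting gut stress could lift control labelling to the mated level. Close replicates cannot exclude a shared bias. I will house virgins her way and look daily for a glossy film. If it appears, I will repeat with 3 g/L Nipagin in both groups, matched solvent and transfers every day or two, alongside her original conditions. That dose rests on practical experience, so I must check surfaces, survival and laying. If virgin labelling falls and a gap opens, husbandry probably hid the effect.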